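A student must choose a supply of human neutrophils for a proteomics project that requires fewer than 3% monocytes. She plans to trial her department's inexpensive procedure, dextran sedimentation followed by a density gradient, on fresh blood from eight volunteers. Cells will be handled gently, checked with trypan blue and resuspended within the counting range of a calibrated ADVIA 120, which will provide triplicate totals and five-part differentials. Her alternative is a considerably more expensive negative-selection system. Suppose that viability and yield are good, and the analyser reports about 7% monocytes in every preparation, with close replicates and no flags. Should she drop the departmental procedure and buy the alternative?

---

Is 7% a believable monocyte figure after this procedure? Blood contains roughly one monocyte for every eight to ten neutrophils. The reported preparations contain about one for every thirteen. So well over half the monocytes would have to travel with the neutrophils. Yet monocytes are lighter, and most should stay at the gradient interface. Even if a tenth got through, I would expect only about 1%.

Could the gradients simply be poor? They could, but careless harvesting should vary between preparations and bring lymphocytes along too. Donors also differ in their monocyte counts. The same excess in all eight makes me suspect the measurement.

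Could dead cells or low counts explain it? Good viability and counts within range make both unlikely. Do close replicates and no flags prove the result? No, because a consistent misclassification would repeat just as well.

How does the ADVIA 120 recognise a monocyte? It relies on size and peroxidase staining, with settings designed for whole blood. Monocytes are large cells that stain less strongly than neutrophils. Isolation and resuspension can shift neutrophil scatter or staining while leaving the cells alive. Only about one neutrophil in fourteen would need to cross that boundary to produce the whole result. Trypan blue wouldn't reveal this, and calibration for blood wouldn't exclude it.

I think misclassified neutrophils are more likely than true 7% contamination, although these data can't establish that she is below 3%. She shouldn't buy the alternative yet. I would check a few preparations by flow cytometry, using CD14 and CD66b to separate monocytes from neutrophils. If monocytes are reliably below 3%, as I expect, she should keep the departmental procedure. She should switch only if that check confirms the excess.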